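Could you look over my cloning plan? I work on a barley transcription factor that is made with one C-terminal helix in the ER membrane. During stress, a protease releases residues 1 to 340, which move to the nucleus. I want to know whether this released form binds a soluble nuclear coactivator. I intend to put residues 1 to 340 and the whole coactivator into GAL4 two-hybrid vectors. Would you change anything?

Go ahead with residues 1 to 340 and the full-length coactivator. Removing a tail anchor is risky when the question concerns a protein that binds while in the membrane, because the anchor region may supply the contact or position the partners. That situation calls for intact proteins with deletions alongside. Your question concerns the released form, which has no anchor in the plant, and its partner is soluble. Your fragment already represents the molecule you care about.

Fuse the GAL4 domains to the N-termini and put a stop codon after residue 340. Make each protein as bait and prey, and test each against the opposite empty vector first. Either a transcription factor or a coactivator may activate the reporters alone. If one does, use it as prey. If both do, trim the activating region from one bait.

Score histidine and adenine selection, include a known interacting pair and an unrelated nuclear protein, and check expression by immunoblot. Confirm a positive by co-immunoprecipitating the released form with the coactivator from nuclear extracts of stressed barley.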